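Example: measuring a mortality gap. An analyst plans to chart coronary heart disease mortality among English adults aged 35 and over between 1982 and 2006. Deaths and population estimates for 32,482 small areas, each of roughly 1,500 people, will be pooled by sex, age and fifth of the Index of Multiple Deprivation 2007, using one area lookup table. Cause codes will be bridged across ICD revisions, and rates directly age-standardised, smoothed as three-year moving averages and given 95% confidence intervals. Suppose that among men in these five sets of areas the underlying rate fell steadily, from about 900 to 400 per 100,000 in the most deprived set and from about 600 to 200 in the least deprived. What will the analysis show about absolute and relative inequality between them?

Let's put the four rates on the board. In 1982 we have 900 against 600, a gap of 300 per 100,000 and a ratio of 1.5. In 2006 we have 400 against 200, a gap of 200 and a ratio of 2.0. The most deprived areas shed more deaths per 100,000, 500 against 400, but their proportional fall was smaller, about 56% against 67%.

Now we should ask whether using a 2007 ranking throughout could mislead us. Some areas will have gentrified or declined, so their fifth in 1982 might have been different. That could make the early contrast smaller than one based on deprivation at the time. To erase the rise in the ratio, though, the 1982 contrast would have to be 2.0 rather than 1.5, meaning that reshuffling had hidden half the excess risk. Relative deprivation in England is persistent, and most movement is between neighbouring fifths, so that is unlikely. More decisively, our rates are stated for these five fixed sets of areas. One lookup table follows the same places throughout, so the comparison is valid for those places, although their residents change.

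Could the smoothing alter the picture? With steady declines, a three-year average barely moves the trend, and it simply leaves 1983 and 2005 as the outermost complete centred points. Each fifth holds millions of adults, so random fluctuation will be small beside these differences.

We will therefore see mortality falling substantially in both groups, with absolute inequality narrowing by a third, from about 300 to 200 per 100,000, while relative inequality widens from about 1.5 to 2.0. We should chart both measures and describe them as comparisons of men living in areas grouped by their 2007 deprivation. The two findings are compatible, because the least deprived areas improved proportionally faster from a lower starting rate.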